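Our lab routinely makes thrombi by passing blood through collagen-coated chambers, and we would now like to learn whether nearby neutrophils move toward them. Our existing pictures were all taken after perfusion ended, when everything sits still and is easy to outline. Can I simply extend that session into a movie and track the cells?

Make the movie during perfusion instead. Once flow stops or buffer replaces blood, healthy neutrophils lose speed and their upstream preference, even though the thrombi remain. You could wrongly conclude that there is no attraction.

Add fluorescent labels directly to hirudinated whole blood, and load enough for half an hour plus dead volume. Run it at 100 s⁻¹, begin recording around minute ten, and leave the pump untouched for twenty more. Update the thrombus boundaries as they expand, and verify that healthy crawling cells tend to travel against the stream. Reserve stopped flow for a separate negative control.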